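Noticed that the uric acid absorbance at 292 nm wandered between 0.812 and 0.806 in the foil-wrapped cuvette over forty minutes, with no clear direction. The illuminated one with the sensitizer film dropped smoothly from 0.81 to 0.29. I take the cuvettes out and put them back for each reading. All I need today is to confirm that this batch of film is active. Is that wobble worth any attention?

No, that wobble is fine, and the film is active. A spread of 0.006 with no trend is what you'd expect from taking a cuvette out and reseating it. Your illuminated sample fell by 0.52, or about 64%, which is nearly ninety times larger, and it did so smoothly while the dark sample stayed put.

Uric acid barely absorbs visible light, so with a visible source you can pass this batch and carry on. Only if your lamp emits appreciable UV and you have never run uric acid under it without a film would I add that blank.

Record the lamp distance, film area, solution volume and exposure time with today's readings so they can serve as a benchmark. If you later want to compare batches, use the initial slope of ln(A/A0) against time under those same conditions, and keep the same cuvette face towards the beam to reduce the scatter.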